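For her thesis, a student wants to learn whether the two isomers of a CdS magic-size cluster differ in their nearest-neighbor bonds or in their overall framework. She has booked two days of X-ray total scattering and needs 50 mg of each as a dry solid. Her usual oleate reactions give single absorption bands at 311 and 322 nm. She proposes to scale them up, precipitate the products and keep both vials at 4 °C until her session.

**Question 1. What is the most important change to her synthesis, and why?**

She should replace oleic acid with phenylacetic acid when preparing the cadmium precursor. However clean an oleate reaction looks, its workup may convert some clusters to ordinary quantum dots. Their correlations would make the framework seem bigger and more regular than it is. Phenylacetate clusters resist this, for unknown reasons.

Her first attempt can borrow the oleate recipe, heating cadmium and sulfur at 4:1, with 30 mmol/kg sulfur in octadecene, to 180 °C for 20 minutes under nitrogen. She must adapt it to the new precursor and stop short of dot nucleation. She then incubates to constant absorbance, guided by oleate's roughly 20 hours at 4 °C for 311 nm, or 60 °C for 322 nm.

**Question 2. How should she get each isomer to the instrument intact?**

On a small sample, she should compare isopropanol, at three volumes per volume of toluene, with an aprotic antisolvent, as alcohol may favor the 311 nm form. She chooses the fewest washes that remove unbound ligand, dries quickly under vacuum and measures soon afterward.

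Chilling both vials could leave her comparing one isomer with itself. Cooling to 15 °C can turn 322 nm powder into the 311 nm form, and warming to 50 °C can undo that. She should measure how fast her own solids change and manage their temperatures from drying through data collection.

**Question 3. How will she know that the comparison is valid?**

The ligand evidence is only qualitative, and other groups' outcomes are inconsistent, so she needs her own checks. Spectra taken before workup and after each wash, drying and scattering should retain the same peak, about 10 nm wide, with nothing new to the red. Sharp PDF peaks should fade by 10–20 Å, or she should suspect dots. She can expect shared peaks near 2.46 and 4.15 Å and differences at 5–17 Å, including an 8 Å feature that splits only for the 322 nm isomer.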